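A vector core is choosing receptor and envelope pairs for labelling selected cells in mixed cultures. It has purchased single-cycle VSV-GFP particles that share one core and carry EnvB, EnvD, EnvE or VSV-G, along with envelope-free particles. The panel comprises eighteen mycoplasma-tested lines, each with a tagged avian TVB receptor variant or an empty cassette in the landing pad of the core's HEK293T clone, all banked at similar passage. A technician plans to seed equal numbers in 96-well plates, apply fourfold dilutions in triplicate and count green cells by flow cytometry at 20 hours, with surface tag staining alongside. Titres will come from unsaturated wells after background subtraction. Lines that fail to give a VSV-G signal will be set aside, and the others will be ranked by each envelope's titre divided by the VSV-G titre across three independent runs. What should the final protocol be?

Dividing by the VSV-G titre is sound provided that it captures variation between lines unrelated to the receptor. Here the lines share a parental clone, integration site and similar passage, while the particles share a core. VSV-G enters through its own receptors, which a TVB variant is unlikely to alter much, so it should fairly reflect cell number and the ability to support GFP expression. A line with no VSV-G signal would most plausibly be unhealthy or mishandled, and setting it aside is unlikely to discard a useful receptor.

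The stocks may differ in concentration and envelope incorporation. That multiplies every line's ratio for a given envelope by the same factor, leaving their order intact, although ratios across envelopes describe these preparations and cannot be read as intrinsic entry efficiencies. Residual VSV-G from production could mimic entry, but the envelope-free particles indicate its likely scale, and the empty-cassette line exposes receptor-independent labelling by each actual stock. That line also represents the bystanders in a mixed culture, at least for this cell background.

Variants may reach the surface in different amounts, which the tag staining will show. Poor display is a real disadvantage for labelling, so it needs no correction. TVB also belongs to the death receptor family, and envelope binding could conceivably kill some infected cells in a way that VSV-G does not. The size of that effect is uncertain, but a pair that loses its labelled cells by 20 hours deserves a lower rank for this purpose. Single-cycle particles and unsaturated wells remove spread and multiple infection as serious concerns.

The protocol should stand as proposed, with triplicate fourfold dilutions, flow cytometry and tag staining at 20 hours, and background-subtracted titres normalised to VSV-G over three runs. The core can then choose pairs that rank highly within each envelope and give little signal on the empty-cassette line.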